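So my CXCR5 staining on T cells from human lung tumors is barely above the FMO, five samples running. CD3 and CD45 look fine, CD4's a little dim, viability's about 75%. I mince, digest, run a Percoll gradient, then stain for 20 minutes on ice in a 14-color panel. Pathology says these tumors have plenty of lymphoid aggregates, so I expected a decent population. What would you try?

My best bet is that the digest is stripping CXCR5. CD4 is also protease sensitive, so its dimness points the same way. Dispase and trypsin are particularly damaging, but crude collagenase and Liberase contain other proteases too. Try collagenase IV at about 1 mg/mL with 50 µg/mL DNase I for 20 to 30 minutes at 37°C, with no dispase.

The next suspect is the stain, since chemokine receptors often resolve poorly on ice. After Fc block, add CXCR5 alone for 15 to 20 minutes at 37°C, then the rest of the panel as usual, all before fixation. Use a titrated antibody on PE or BV421, in a channel with little spreading. CXCL13 from those aggregates may also have driven receptor internalization, which an hour or two in complete medium at 37°C can partly reverse.

Before using another tumor, split healthy PBMCs into no enzyme, your current digest and the gentler digest. Stain each cold and warm with CD3, CD4, CD45RA, CD19, CXCR5 and a viability dye, and give one untreated aliquot the full panel. Nearly all B cells and roughly 10 to 25% of memory CD4 cells should be positive. Loss after digestion implicates the enzymes, loss only in the full panel points to spreading or compensation, and weak B cells throughout suggest a bad antibody. If your existing files include CD19 or CD20, check those B cells today, since bright CXCR5 there would argue that positive T cells really are scarce.

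On the next tumor, dissociate one piece mechanically for comparison, and keep the mincing medium, which contains undigested lymphocytes. If even gentle digestion removes the signal, use that mechanical prep or rest the cells overnight, accepting some cell loss and phenotype drift.

Should B cells stain well while T cells stay negative, check sections for CD4, CD20, PD-1 and BCL6. Lung tumors often contain PD-1-high, CXCL13-producing helper cells that truly lack CXCR5.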